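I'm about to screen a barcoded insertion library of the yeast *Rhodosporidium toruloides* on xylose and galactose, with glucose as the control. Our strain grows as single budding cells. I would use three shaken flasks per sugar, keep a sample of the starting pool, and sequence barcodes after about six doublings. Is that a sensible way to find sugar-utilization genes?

Yes, it is. Poor agreement between liquid replicates is a problem in *Trichoderma atroviride*, which grows as mycelium, and there it is worth piloting flasks against spores harvested from agar. Your fungus buds into separate cells, so that concern doesn't apply and broth is the normal choice.

Inoculate all nine flasks from the same mixed pool, score each test sugar against the starting sample and glucose, and make the routine checks of replicate agreement and known pathway genes. Go ahead with the liquid screen.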